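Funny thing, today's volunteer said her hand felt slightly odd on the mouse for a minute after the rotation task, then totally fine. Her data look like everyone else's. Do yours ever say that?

I don't have volunteers of my own, but that is a familiar reaction to rotation tasks, and it sounds entirely normal. She has just spent the session learning a new relationship between her hand and the cursor. When the ordinary one returns, her movements are briefly a little off, and the mouse can feel strange or not quite hers. Adaptation also shifts the felt position of the hand slightly, which may add to it. A minute of normal mousing is about what you'd expect it to take for the feeling to pass.

Since it cleared up and her data look typical, keep her in the sample and carry on. If you like, end the task with twenty or thirty unrotated trials and mention at debriefing that the mouse may feel odd for a moment. Saying it afterward avoids tipping people off about the rotation.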